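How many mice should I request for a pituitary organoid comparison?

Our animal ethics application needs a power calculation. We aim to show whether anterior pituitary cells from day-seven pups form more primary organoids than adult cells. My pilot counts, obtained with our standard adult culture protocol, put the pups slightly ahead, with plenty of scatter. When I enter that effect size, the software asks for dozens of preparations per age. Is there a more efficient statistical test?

Revisit the effect size before changing the test. Fully supplemented adult medium inhibits organoid formation by pup cells, so you are probably powering for a small remnant of a difference that can be well over tenfold.

Run a fresh pilot with at least three independent preparations per age. Put half of each in your present medium and half in the same supplemented base with just RSPO1, EGF, SB202190 and cholera toxin, at unchanged doses. Use 10,000 cells per dome, feed identically and count before passaging. Look for a rise in pup yield with steady adult yield, since losing adult organoids would exaggerate the effect. The recipe has little independent confirmation, so this check matters.

If it passes, base your calculation on the age difference and between-preparation variance in reduced medium, allowing for the uncertainty of a small pilot. Keep both media in the final design and test the age-by-medium interaction with preparations paired. Then multiply the required preparations by the animals pooled in each. You will probably need far fewer mice.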